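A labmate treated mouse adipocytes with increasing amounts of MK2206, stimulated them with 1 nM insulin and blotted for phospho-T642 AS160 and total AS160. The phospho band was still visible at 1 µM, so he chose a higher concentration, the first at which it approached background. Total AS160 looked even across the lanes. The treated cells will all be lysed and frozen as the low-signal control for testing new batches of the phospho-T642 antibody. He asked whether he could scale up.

He can go ahead. Raising MK2206 until this band fades causes trouble when the band stands in for Glut4 translocation. Insulin-stimulated translocation can be gone while substantial T642 phosphorylation remains, so the blot then calls for too much drug. For that purpose, one would choose the dose from surface Glut4 and confirm rescue with resistant Akt2-W80A. Findings on the mismatch are mixed, and anyone studying trafficking should compare both readouts in their own cells.

His product, however, is a lysate for checking an antibody. The property he needs is low T642 phosphorylation with the protein still present, and he measured exactly that. He infers nothing about what the cells could do, so a translocation assay or a rescue would not alter his choice.

He should prepare the large batch at his chosen concentration, alongside insulin-stimulated cells given vehicle as the high-signal control. He should lyse both with phosphatase and protease inhibitors, match their protein concentrations, confirm the contrast on one blot and freeze single-use aliquots.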